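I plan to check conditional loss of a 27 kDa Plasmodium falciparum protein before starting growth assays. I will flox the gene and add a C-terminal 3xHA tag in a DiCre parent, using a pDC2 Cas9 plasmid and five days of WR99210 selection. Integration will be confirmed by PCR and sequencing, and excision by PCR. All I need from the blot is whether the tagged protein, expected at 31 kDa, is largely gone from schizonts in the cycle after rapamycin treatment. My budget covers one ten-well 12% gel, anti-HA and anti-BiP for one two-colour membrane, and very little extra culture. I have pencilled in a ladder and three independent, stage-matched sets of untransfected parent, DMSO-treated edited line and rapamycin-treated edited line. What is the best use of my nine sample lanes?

"Largely gone" is a claim about amount, and an empty rapamycin lane only puts the protein below my detection limit. If the DMSO band is just three times that limit, almost a third of the protein could remain unseen. Nothing in my pencilled layout tells me directly how small a remainder I could detect.

Could I simply load more schizonts or scan harder? Only up to a point. Higher gain raises background along with signal, while extra lysate brings more haemoglobin and smearing. BiP is abundant and will probably plateau first, making unequal loads look equal. A known fraction of the control would tell me more than a heavier load.

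Time since rapamycin worries me less. By schizogony in the following cycle, inherited protein should have been heavily diluted by division and growth, so a surviving band would more likely come from unexcised parasites, which my PCR should reveal. Stage matching covers the risk of mistaking younger parasites for depleted ones. BiP, at roughly 70 kDa, is well clear of my target, and full-length Cas9 would run far higher even if it were tagged and had persisted after selection.

So which lanes can I spare? The three DMSO and rapamycin pairs show whether loss is reproducible, and they should stay. The parent only tells me whether anti-HA recognises something else near 31 kDa. That is unlikely to vary much between matched preparations of the same line, so one lane should do. This frees two lanes for dilutions, which need only a little leftover DMSO lysate and save me two parent cultures.

I am fairly sure that is the better trade. If a 10% load is visible and the matching rapamycin band is fainter at comparable total loading to its undiluted control, I can claim roughly 90% loss or better. If only a 25% load is visible, I can claim about 75% or better. The other pairs will support the same reading if their control bands are similarly strong.

Beside the ladder I will run one parent, the three independent pairs, and one of those DMSO samples at 25% and 10%, keeping both channels below saturation when I scan.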